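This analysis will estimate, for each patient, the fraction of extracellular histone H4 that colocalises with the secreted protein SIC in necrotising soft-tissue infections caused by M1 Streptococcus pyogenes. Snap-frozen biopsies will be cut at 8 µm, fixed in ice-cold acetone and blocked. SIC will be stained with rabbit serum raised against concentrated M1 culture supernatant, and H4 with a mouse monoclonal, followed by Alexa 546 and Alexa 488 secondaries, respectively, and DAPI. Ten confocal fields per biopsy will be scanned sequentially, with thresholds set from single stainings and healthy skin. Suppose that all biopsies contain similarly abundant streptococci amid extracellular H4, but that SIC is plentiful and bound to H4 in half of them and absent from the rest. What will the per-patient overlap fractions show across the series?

Your Alexa 546 channel reports wherever rabbit IgG sticks. Serum raised against concentrated culture supernatant will recognise many streptococcal products besides SIC, probably including SpeB, DNases, shed M1 protein and wall material. M1 protein can also bind IgG through its Fc region. For this to matter, those targets need only lie within a few hundred nanometres of H4, which is very likely when abundant bacteria sit amid extracellular histone.

Consider a biopsy with no SIC at all. It still contains the bacteria and their other products, so it will stain and overlap with H4. Healthy skin lacks those antigens and will set a threshold they easily exceed. Single stainings and sequential scanning deal with bleed-through, but say nothing about specificity. Necrotic tissue may add some nonspecific binding, although that is probably the smaller contribution.

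I would therefore expect substantial overlap in every patient, varying with how bacteria and debris are distributed, with no clean split into positive and near-zero halves. The SIC-rich biopsies might average somewhat higher, but you could not identify them reliably, and the others would falsely appear to contain SIC associated with H4.

Before using the biopsies, switch to antibody affinity-purified against recombinant SIC or a validated monoclonal. Check it on material infected with wild-type and sic-deletion M1 strains, confirm that purified SIC competes away the staining, block Fc binding, and set thresholds with nonimmune rabbit IgG on adjacent infected sections.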